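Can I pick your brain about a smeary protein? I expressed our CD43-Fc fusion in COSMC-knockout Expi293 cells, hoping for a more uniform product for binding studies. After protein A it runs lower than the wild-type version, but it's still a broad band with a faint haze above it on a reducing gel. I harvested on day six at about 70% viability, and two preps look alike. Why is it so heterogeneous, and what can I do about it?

Most likely it's still glycosylation. Losing COSMC strongly reduces core 1 extension, but CD43 has dozens of O-glycan sites that are filled to different extents, so even a pure Tn product runs broadly. Two matching preps suggest that this is inherent to the product or process.

I'd consider these causes, in order:

- Variable GalNAc occupancy probably accounts for much of the width. Using less plasmid may ease the load on the transferases, but some breadth will remain.
- Some Tn may be sialylated, and residual core 1 structures could explain the upper haze. Even a complete COSMC knockout in 293 cells may make a little core 1, because the homolog COSMC2 appears to be a weak backup chaperone for C1GALT1. Sialidase converts sialyl-Tn to Tn, while O-glycosidase after sialidase removes core 1 and leaves Tn intact.
- N-glycans, including the one on Fc, add a little spread. PNGase F will show how much.
- Proteolysis at 70% viability could broaden the lower edge, though it wouldn't explain the haze above. Harvest on day three or four at over 90% viability, add protease inhibitors and purify promptly in the cold.

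To sort these out, run about 2 µg per lane untreated, with sialidase, with sialidase plus O-glycosidase, and with PNGase F. Use a broad-specificity sialidase for one to two hours at 37°C, and include wild-type protein as a control. Stain one gel, then blot replicates with VVA, PNA and anti-Fc.

Tightening with sialidase implicates sialylation. Haze that becomes PNA-positive indicates core 1, so check the cells by flow after sialidase. A bright subpopulation calls for recloning, whereas uniform weak staining fits COSMC2 compensation and favours switching to a C1GALT1 knockout or also knocking out COSMC2, then rechecking with PNA. Smaller Fc-positive bands suggest clipping. If the haze survives everything, try fresh reductant and check for aggregates.

For binding studies, I'd harvest early, desialylate unless your partner needs sialic acid, and finish with size exclusion, because aggregates distort apparent affinity. A broad gel band is acceptable if the protein elutes as one symmetrical peak and batches bind alike. If you need defined occupancy, use a synthetic Tn glycopeptide.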